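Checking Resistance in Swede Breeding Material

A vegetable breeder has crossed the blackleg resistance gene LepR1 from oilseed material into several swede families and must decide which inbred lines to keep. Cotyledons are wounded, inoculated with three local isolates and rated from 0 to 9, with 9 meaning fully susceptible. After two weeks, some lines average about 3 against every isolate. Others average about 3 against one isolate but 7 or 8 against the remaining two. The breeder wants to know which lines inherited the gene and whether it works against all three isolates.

Treating every mean above 6 as evidence of a missing gene or a virulent isolate overlooks the rest of the plant's genome. Some backgrounds weaken resistance so much that avirulent isolates cause nearly full disease. The effect differs among isolates, so one resistant control reaction cannot exclude it. Other backgrounds slow even virulent isolates and imitate resistance. Establish what the isolates are before judging the swedes.

1. Obtain homozygous, single-gene tester lines in one susceptible background that expresses resistance strongly, such as Topas. Verify the seed, since lots with the same name can differ genetically.
2. Inoculate each isolate onto the parent without resistance genes. Repeat any test in which it fails to exceed about 8 by day 14. Include the original swede parents to reveal nonspecific restriction.
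3. Calibrate each tester with several known avirulent isolates, expecting roughly 2–5, and a virulent isolate, expecting above 8. Derive each gene's cutoffs from these controls.
4. Rate about 32 lesions across eight seedlings on days 10 and 14. Look for early containment followed by collapse, or mixed resistant and susceptible lesions, which suggest weak expression. Reading early is no remedy, because weak lines may already exceed 6.
5. Accept virulence only where disease on a validated tester approaches that on its parent. Clear resistance on the tester, with full disease on the parent, indicates avirulence. Neither result needs another background.

Until this retest, the two high-scoring isolates remain undetermined and give no grounds for abandoning LepR1. If Topas-LepR1 resists them, the diseased swedes may express the gene weakly or lack it, and linked markers can help distinguish these possibilities.

The score ranges rest on limited canola evidence, and the mechanism is unknown. Check them in swede with reference isolates, and never use them as correction factors. Crop performance requires field testing.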